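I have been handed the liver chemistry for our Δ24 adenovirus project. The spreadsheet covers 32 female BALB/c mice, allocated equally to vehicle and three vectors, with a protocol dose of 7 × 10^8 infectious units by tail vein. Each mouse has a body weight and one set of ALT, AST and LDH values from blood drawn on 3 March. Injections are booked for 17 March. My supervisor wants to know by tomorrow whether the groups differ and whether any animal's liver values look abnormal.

My first thought is whether one sample per mouse can answer this. After intravenous Δ24 virus, it could not establish safety. Enzymes may rise at about 12 hours, tracking capsid-associated Kupffer cell death, or at 48–72 hours, in connection with viral gene expression in the liver. Sampling either window alone can miss the other.

But this blood was drawn two weeks before the injection date. These mice have received no capsids and express no vector genes, so there is no virus-driven rise to miss. This is an ordinary baseline screen, and one bleed will do.

1. I will match animal numbers to cages and groups, and check for missing values or inconsistent units.
2. I will read the sample notes for hemolysis, which can inflate AST and LDH.
3. I will plot every value by group and compare it with our laboratory's reference interval for this strain, sex and age.
4. I will tabulate the mean and spread of each enzyme and of body weight. For the requested comparison I will use one-way ANOVA, with logs for skewed values, paying more attention to the size of any imbalance than to its p value.
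5. I will refer clearly abnormal animals to the veterinarian and apply the exclusion criteria already in the protocol. If the groups are badly unbalanced, there is time to randomize again with stratification.
6. I will label the report as pretreatment values and send it tomorrow.

If the values are in range and the groups are similar, I can say so without requesting more blood.

The dosing phase is a separate job, and it will need both the early and the late sample. Since published experience with that timing is inconsistent, I will suggest checking it against vehicle in a small pilot with our own vectors.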